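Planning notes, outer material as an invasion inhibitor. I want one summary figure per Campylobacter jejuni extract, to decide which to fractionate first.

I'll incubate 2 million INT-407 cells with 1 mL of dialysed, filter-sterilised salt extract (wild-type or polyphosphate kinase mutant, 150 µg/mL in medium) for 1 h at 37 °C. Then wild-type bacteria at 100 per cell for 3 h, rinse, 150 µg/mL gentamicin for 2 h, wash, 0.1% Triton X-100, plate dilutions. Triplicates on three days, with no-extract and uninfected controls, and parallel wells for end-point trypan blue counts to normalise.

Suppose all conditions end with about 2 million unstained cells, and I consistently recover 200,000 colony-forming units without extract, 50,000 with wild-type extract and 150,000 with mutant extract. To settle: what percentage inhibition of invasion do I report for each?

I'm comparing gentamicin-protected bacteria with and without extract, so I first need to know whether fewer colonies could simply mean fewer intact host cells. Detached cells would be washed away, and leaky ones would admit gentamicin. Explaining the wild-type result that way would take damage to about three quarters of the monolayer. Every condition ends with about 2 million unstained cells, so that doesn't hold up, and normalising leaves the ratios unchanged.

I also notice that the extract stays in during infection, so it could act on the bacteria as well as the host cells. Direct killing would need to be substantial to give a fourfold drop, which seems unlikely for a dialysed Campylobacter extract at 150 µg/mL over three hours. Effects on motility or attachment would still reduce entry, and I can sort those out once I have active fractions.

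Without extract, I recover 200,000 colony-forming units from an inoculum of 200 million, or 0.1%, which is plausible for this assay. That is 0.1 per viable host cell, against 0.025 with wild-type extract and 0.075 with mutant extract. Inhibition is 100 × (1 − treated/control).

I'll report 75% inhibition for the wild-type extract and 25% for the mutant extract, both at 150 µg/mL relative to the no-extract control, and fractionate the wild-type extract first.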